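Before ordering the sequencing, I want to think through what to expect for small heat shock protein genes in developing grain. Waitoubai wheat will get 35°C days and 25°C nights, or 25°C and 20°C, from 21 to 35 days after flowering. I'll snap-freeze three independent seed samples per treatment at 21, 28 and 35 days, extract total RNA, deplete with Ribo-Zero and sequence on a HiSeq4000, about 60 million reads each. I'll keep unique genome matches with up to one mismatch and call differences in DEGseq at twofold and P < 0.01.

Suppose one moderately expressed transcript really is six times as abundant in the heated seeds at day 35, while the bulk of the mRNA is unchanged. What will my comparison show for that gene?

The measured fold change depends on the transcript's share of usable reads in each treatment, so a technical loss matters mainly if it differs between heated and control seeds.

Mapping is the most relevant concern. Bread wheat is hexaploid, and small heat shock protein genes have close homoeologues and paralogues. Keeping unique matches discards reads from shared stretches, while the one-mismatch limit loses some where Waitoubai differs from the reference. However, both treatments have the same genotype and should lose the same fraction. As a rough illustration, 500 and 3,000 reads would become 150 and 900 after a 70% loss, which is still sixfold. Detection would fail only if almost no distinguishing sequence remained, which is possible for a near-identical duplicate but is not the usual case.

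Library composition could also shift the ratio, for example through uneven rRNA depletion or a collapse of abundant storage protein transcripts under heat. Here the bulk of the mRNA is unchanged, so normalizing to gene-assigned counts gives a stable denominator and removes differences in residual rRNA. Sequence-dependent preparation biases apply to both treatments. It would take a threefold treatment-specific distortion to pull sixfold down to the cutoff, and nothing described should produce one.

DEGseq's sampling-based tests understate biological variation, so its P values tend to be too small. That matters for borderline genes elsewhere in the list, but it does not inflate this gene's fold change, and a true sixfold difference with hundreds of reads is well beyond ordinary replicate scatter.

The comparison should therefore show the gene as significantly upregulated in heated seeds at day 35, by about sixfold, or a log2 fold change near 2.6, comfortably passing both the twofold and P < 0.01 thresholds.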